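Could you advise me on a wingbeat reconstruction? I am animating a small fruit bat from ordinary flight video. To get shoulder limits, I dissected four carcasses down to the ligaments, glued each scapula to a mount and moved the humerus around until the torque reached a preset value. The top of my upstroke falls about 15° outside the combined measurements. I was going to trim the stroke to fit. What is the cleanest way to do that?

Hold off on trimming, because you may erase real motion. Living joints can go beyond a handful of dissected ones, and a fifth bat would exceed your four one time in five by chance. Salamander hips can overshoot by roughly 20°, although that evidence is limited and supplies no tolerance for bats.

1. Confirm that both datasets describe the humerus relative to the scapula, which moves in flight.
2. List each shoulder's extremes with their accompanying rotations.
3. Review coverage and torque near the top of the upstroke. Try greater loads if safe, discarding damaged trials.
4. Compute arccos((trace(AᵀB) − 1)/2) between the upstroke rotation matrix A and the nearest measured matrix B.
5. Compare this with each bat's distance beyond the other three. If they are similar, the overshoot alone cannot disqualify your stroke. Remember that an overly cautious preset would affect all four unnoticed.
6. Check the entire wingbeat against live bone motion, ideally from biplanar X-ray video.

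Meanwhile, show versions with measured and expanded limits. Correct any pose that intersects bones, dislocates the shoulder or greatly exceeds plausible variation.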